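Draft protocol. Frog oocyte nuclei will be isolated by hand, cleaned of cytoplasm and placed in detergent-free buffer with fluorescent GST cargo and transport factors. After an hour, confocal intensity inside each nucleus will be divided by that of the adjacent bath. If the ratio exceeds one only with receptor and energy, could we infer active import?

Comments. Uptake assays can mislead when a nearby solid gathers cargo through a multitude of loose contacts. RNA meant for bead-bound vesicles, for example, also coats the beads and masks true loading. In digitonin-permeabilized cells, cytoplasmic remnants collect protein and lower the import ratio, which justifies 0.01% Triton X-100 there. That error needs remnants in the reference region. Here they have been removed and the reference is free solution, so no additive is called for, and the inference holds.

1. Prepare the detergent-free mixes as drafted.
2. Incubate complete, receptor-free and energy-free samples together.
3. Image them identically, and report accumulation requiring both receptor and energy as active import.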